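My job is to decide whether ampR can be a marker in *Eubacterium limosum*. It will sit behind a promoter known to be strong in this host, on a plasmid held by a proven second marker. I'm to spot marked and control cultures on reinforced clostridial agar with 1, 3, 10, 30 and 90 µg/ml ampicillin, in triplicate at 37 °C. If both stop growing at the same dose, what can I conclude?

Weak transcription would be anyone's first suspect, but this promoter is already known to work well here.

What bothers me is that I'd be judging a gene from one drug on one medium. Resistance is measured for the three together, and changing either of the other two can change the outcome. Triplicates only repeat the same narrow question. Widely spaced doses add another blind spot, since both strains' limits can fall between neighbouring steps.

My combination, ampR with ampicillin on agar, is one that fails in *E. limosum*. Yet the gene protects up to about 5 µg/ml ampicillin in broth, and selects on carbenicillin agar at roughly 15–25 µg/ml. Carbenicillin is more stable, but nobody has established that as the reason. I'd be throwing away a usable marker, and merely swapping drugs might not save it, because my series jumps from 10 to 30.

So a tie would let me write only "no selection with ampicillin on agar at these doses; carbenicillin and broth untested". Before rejecting ampR, I'll titrate each drug separately at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with the strains on opposite halves of each plate, then repeat in broth. The known limits are rough, so I need my own lowest dose that stops the control and highest that supports the marked strain. Then I'll plate fresh transformants beside a no-DNA control, starting at 20–25 µg/ml carbenicillin, and confirm that the colonies carry the plasmid.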